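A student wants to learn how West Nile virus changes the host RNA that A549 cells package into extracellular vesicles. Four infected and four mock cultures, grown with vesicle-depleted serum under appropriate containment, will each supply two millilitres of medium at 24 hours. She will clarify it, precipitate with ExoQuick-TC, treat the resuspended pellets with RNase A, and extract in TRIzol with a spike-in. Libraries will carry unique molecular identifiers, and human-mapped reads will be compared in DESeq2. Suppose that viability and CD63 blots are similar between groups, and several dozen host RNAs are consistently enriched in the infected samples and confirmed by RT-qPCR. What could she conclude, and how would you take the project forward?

I want to know what is in the pellet before assigning its RNA to vesicles. As a rough estimate, two millilitres of medium might contain a billion to ten billion vesicles. West Nile virus could reach around ten million infectious units per millilitre by 24 hours, with perhaps a hundred to a thousand physical particles per unit. Viral particles could therefore match or outnumber vesicles. At about 50 nm across, they should precipitate well with ExoQuick, and only the infected samples will contain them.

RNase A does not resolve this, because viral envelopes protect RNA just as vesicle membranes do, and protein complexes can shield it too. Most vesicles carry very few copies of any given RNA, so even occasional host RNA incorporation into virions, or extra release of protein-bound RNA, could produce consistent enrichment. Keeping only human-mapped reads removes viral sequences but says nothing about what carried the human ones.

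Other worries seem smaller. Viral genomes could consume much of the sequencing depth, and low input could amplify noise, but molecular identifiers and RT-qPCR confirmation argue that the differences are real. Similar viability makes gross cell lysis less likely, and residual serum RNA should be shared between groups. Similar CD63 suggests comparable vesicle recovery, although it cannot reveal additional carriers.

I would conclude, fairly confidently, that infection changes the host RNA in the precipitable, RNase-resistant fraction, with a substantial risk that vesicle packaging is not the cause. I would take two steps before studying sorting mechanisms. First, I would immunocapture CD63- or CD81-positive vesicles and measure the candidates in bound and unbound fractions, using viral RNA and envelope protein to check the separation. Second, I would treat the captured material with proteinase followed by RNase, with and without detergent. Enrichment that follows vesicles away from virions and disappears only with detergent would support altered packaging.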